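When a mouse starts running, fluorescence seen through its cleared skull can jump even if the fluorescent protein cannot sense calcium. Narrowing vessels may be letting more light through, but the jump looks like neural activity.

Likewise, an untagged chloroplast can show a green rim at the settings used for green fluorescent protein, suggesting that a tagged protein sits in its envelope. In each case, the specimen's own optical properties alter the reading in the channel reserved for the label.

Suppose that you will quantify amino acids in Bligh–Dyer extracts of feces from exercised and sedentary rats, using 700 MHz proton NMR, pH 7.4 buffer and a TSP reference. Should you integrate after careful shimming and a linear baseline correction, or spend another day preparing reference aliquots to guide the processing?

Integration windows are shared channels too, and whatever else occupies them is counted as target. Here the extract supplies the equivalent of the green rim, exaggerating concentrations and possibly mimicking an exercise effect.

Spend the day. These extracts can retain broad, sample-dependent background at 1–5 ppm despite sharp lines and linear correction.

1. Rinse 3 kDa filters ten times. Spin matched aliquots from both groups at 14,000 × g for 30 minutes at 4 °C.
2. From each point in the unfiltered spectra, subtract the minimum within 175 Hz on either side. Re-zero on a signal-free region.
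3. Try other widths, and apply the one best matching the filtered baselines to every spectrum.
4. Exclude the water region, then integrate.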